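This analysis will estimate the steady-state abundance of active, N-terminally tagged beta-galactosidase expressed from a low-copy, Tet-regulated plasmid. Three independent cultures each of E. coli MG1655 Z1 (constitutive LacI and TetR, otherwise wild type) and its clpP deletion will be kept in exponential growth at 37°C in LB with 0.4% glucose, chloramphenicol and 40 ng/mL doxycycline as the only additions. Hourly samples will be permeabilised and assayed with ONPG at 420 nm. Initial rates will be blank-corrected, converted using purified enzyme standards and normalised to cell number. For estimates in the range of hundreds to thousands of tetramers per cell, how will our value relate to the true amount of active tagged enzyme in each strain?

The first quantity to set against your signal is native beta-galactosidase, since MG1655 retains lacZ and ONPG cannot distinguish the two enzymes. Fully induced, that gene would supply thousands of tetramers per cell. Here, however, LacI is abundant, doxycycline does not induce lac, and glucose both lowers cAMP and excludes any trace lactose in the LB. The glucose, about 22 mM, will not run out in dilute exponential cultures. I would expect roughly a few native tetramers per cell or fewer, which is around 1% of a few hundred and negligible against thousands.

Next is whether the assay saturates. As a rough estimate, 1,000 tetramers per cell at 10^8 cells per mL, with each site turning over several hundred times a second, consume about 20 μM ONPG per minute. That is easily measured and leaves a typical 2 mM supply nearly unchanged during an initial rate. Permeabilisation removes the transport limit, so the enzyme should behave like standards in the same buffer.

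Finally, continued ClpP degradation after sampling could selectively lower the wild-type value. It would have to remove an appreciable fraction within minutes, but it requires ATP, which is diluted and depleted once cells are permeabilised. With prompt processing, the loss should be small.

Your value should therefore closely match the true amount of active tagged enzyme in both strains, expressed as equivalents of the purified standard, with a native contribution smaller than ordinary assay error. A higher value in the clpP deletion would reflect more active tagged enzyme per cell.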